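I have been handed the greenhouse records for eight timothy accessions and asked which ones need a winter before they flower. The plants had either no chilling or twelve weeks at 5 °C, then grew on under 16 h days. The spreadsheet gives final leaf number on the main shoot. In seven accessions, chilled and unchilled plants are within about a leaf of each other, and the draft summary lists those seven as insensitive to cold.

I should mark those seven as undetermined and score flowering itself. Timothy often keeps much the same leaf number even when cold greatly hastens heading or is essential for it. I need heading dates and proportions over about 100 days, with main and side tillers scored as vegetative, merely elongating or generative. Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and no difference means unresponsive. Each label must say "at 16 h", because northern types that need cold there can flower unchilled at 20 h.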